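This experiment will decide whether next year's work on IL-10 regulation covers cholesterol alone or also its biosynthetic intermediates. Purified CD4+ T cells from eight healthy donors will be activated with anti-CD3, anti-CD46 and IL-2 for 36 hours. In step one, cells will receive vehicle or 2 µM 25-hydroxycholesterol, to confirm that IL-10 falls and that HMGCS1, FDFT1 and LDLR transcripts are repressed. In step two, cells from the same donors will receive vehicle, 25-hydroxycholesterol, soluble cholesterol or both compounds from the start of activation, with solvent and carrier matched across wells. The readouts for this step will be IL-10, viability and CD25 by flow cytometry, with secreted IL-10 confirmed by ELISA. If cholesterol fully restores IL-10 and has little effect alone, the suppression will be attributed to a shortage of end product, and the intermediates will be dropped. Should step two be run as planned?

Dropping the intermediates rests on one inference, that IL-10 came back while the pathway producing them stayed suppressed. 25-Hydroxycholesterol blocks SREBP2 activation, reducing both cholesterol synthesis and uptake. If added cholesterol replaces the end product while that block holds, a full rescue would be good evidence that the intermediates are dispensable here.

Several ways of being misled are already covered. Viability and CD25 will show me whether IL-10 merely follows cell death or failed activation. The ELISA checks that staining reflects secretion, using the same donors limits variation between arms, and cholesterol alone will reveal any independent stimulation of IL-10.

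But does the block still hold when both compounds are present? Soluble cholesterol usually comes in a cyclodextrin carrier, which can also bind oxysterols, and it is generally supplied well above 2 µM. Matching the carrier helps, but it does not reproduce the extra sterol, which could change how 25-hydroxycholesterol partitions among medium, aggregates and cell membranes. Because both are added from the start, the oxysterol might never reach an effective level inside the cells. Step one confirms repression only without added cholesterol, and nothing in step two reports on the pathway.

If that interference occurred, synthesis would continue, the intermediates would be present, and IL-10 would look fully restored. Cholesterol alone would do little, and the cells would be healthy and activated. I would see exactly the pattern chosen for dropping the intermediates, even if they were what IL-10 depended on. The transcripts can separate these cases, because cholesterol itself restrains SREBP2. True replacement should leave them low, whereas their recovery would mean that the block had been lost.

I cannot say that interference is likely, but a year's work depends on excluding it, and the assays are already set up. I would run step two with parallel wells for HMGCS1, FDFT1 and LDLR transcripts in all four arms, and drop the intermediates only if IL-10 recovers while those transcripts remain repressed.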